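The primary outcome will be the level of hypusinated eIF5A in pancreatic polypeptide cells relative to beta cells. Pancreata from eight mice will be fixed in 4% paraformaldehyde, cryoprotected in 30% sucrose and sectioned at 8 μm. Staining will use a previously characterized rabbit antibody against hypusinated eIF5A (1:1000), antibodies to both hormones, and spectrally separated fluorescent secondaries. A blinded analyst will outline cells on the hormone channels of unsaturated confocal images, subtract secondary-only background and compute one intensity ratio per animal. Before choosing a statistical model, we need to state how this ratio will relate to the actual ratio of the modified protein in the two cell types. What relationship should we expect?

It helps to follow an eIF5A molecule from the living islet to the slide. Hypusination is essentially irreversible and the protein is long-lived, so the minutes between dissection and fixation should barely change it. Paraformaldehyde then anchors it through sucrose treatment, sectioning and washing. Fixation can mask some epitopes, including through hypusine's amino group, but both cell types experience the same chemistry in the same section. A shared proportional loss cancels in your ratio, and there is no particular reason to expect strongly unequal masking.

The antibody could also meet something else that it binds, and secondary-only subtraction would not remove that signal. To create a false difference, however, the other target would have to be abundant and concentrated in one cell type. Hypusine is unique to eIF5A proteins, and you are using a characterized antibody at high dilution, so I consider that unlikely. Modest diffuse binding is more plausible. If it added 20% of the beta-cell signal to both cell types, a true ratio of 2 would read about 1.8. If the earlier characterization covered only blots, competition with hypusinated versus unmodified peptide would be a useful check.

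You should expect the measured ratio to track the actual ratio approximately, in the right direction and perhaps slightly compressed towards 1. With mean intensities, it represents relative concentration of the modified protein, rather than amount per cell or the fraction of eIF5A modified. Analysing the eight log ratios against zero, with a confidence interval, is a suitable model.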